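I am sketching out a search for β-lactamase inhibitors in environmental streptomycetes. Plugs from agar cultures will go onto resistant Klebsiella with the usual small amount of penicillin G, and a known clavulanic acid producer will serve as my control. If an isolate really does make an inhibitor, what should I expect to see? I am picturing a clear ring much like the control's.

I might see no ring at all. The usual 6 µg/mL is enough for clavulanic acid from S. clavuligerus, but S. pratensis grown on soy agar produces its rings mainly at 60 µg/mL. My control could look excellent beside a real producer that looks inactive.

So each culture needs plugs on matching lawns at 0, 6 and 60, with even growth at 60 and no rings around sterile agar. I will follow up rings that appear only with penicillin, and reserve "negative on this medium at this age" for cultures blank on all three.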